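How much does it prove when a peak appears exactly where it should?

An antibody fragment isolated from cattle plasma emerges from a size-exclusion column at its predicted volume. So do bovine light chains of nearly the same size. Treating the whole peak as product exaggerates purity, and it takes a finer gel to distinguish them.

On the same kind of column, a six-part protein can emerge at the volume predicted for four parts, because shape and dissociation affect elution along with mass. It then seems to confirm a published four-part structure. In both cases, the expected position is open to more than one occupant.

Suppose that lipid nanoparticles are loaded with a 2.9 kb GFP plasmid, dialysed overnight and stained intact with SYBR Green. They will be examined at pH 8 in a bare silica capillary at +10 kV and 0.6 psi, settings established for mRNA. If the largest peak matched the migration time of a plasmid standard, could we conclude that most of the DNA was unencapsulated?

The argument moves from matching a standard to being that substance. But a standard shows only where its own material runs, and cannot exclude other occupants. The particles here resemble the light chains, contributing signal at the expected spot. Although free mRNA resolves under these settings, the main plasmid and particle peaks coincide. Free DNA would be overestimated, and a well-loaded batch might be discarded.

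No such conclusion is justified until the two are separated. Suppress electroosmotic flow with a dynamic neutral coating and rerun at −10 kV with 0.6 psi forward pressure. Free plasmid now precedes the particles by a wide margin. Its peak should grow after a plasmid spike, and after ten minutes' disruption with 10–50% propanol. Choose a propanol level at which release plateaus, and obtain the free fraction from intact and disrupted aliquots, each calibrated against matrix-matched plasmid standards.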